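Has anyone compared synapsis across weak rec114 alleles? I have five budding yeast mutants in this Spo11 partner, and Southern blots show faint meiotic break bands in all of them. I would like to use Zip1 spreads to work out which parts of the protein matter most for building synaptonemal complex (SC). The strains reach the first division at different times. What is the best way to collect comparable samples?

When breaks are scarce, the SC you see reflects both the allele and the time available in prophase. With spo11 hypomorphs, a lengthy ndt80 arrest can turn rare partial synapsis into some SC in nearly every nucleus, yet do almost nothing for other alleles. If your mutants behave similarly, lining them up with an arrest could point you to the wrong part of Rec114. Neither equal arrest times nor an arrested wild type would protect you.

Match the stages at the microscope instead.

1. Make each allele homozygous in the same background, leaving NDT80 functional. If your blot strains carry a repair mutation that stalls prophase, such as a dmc1 deletion, leave that out too.
2. Run every culture at one controlled temperature, in case the alleles are cold sensitive.
3. Do a trial time course per strain, then harvest at its maximum of Red1-positive nuclei and SC. For SK1 at 30°C, try every hour between 3 and 7 hours.
4. Add Red1 antibody to your Zip1 stain and score 100 or more Red1-positive nuclei, searching extra spreads when necessary. These are the cells still in prophase.
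5. Sort them into no SC (up to one Zip1 line, which might be a polycomplex), partial SC (two or more lines), and full SC (lines everywhere).
6. Give (partial + full) / Red1-positive nuclei for how often synapsis occurs, and full / (partial + full) for how often it is complete.
7. Make sure nearby time points agree on the order, and compare it with unarrested crossing over at that temperature. Use crossover blots or spo13 dyads, as requiring four live spores can roughly double the estimate for a severe mutant.

I am extrapolating from spo11 mutants held for a long time in the cold, where extra breaks are the likely but unmeasured cause. You can check rec114 by running ndt80 versions alongside, and reporting them separately as the ability to synapse with extra time.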